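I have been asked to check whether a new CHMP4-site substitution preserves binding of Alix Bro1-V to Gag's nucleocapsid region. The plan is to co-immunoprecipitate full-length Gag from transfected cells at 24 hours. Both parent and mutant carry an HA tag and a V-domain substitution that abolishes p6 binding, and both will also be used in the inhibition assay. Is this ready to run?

My first thought is that the whole partner offers two docking places. A pull-down can then stay positive through one interaction after the other has gone. That is how ordinary Bro1-V I212D misleads: it holds Gag by p6 despite losing detectable nucleocapsid binding, which makes CHMP4 look like the only explanation for its phenotype.

But concealment needs a second working contact, and neither of my constructs can bind p6. Specific recovery of Gag must depend on the nucleocapsid contact, which is what I was asked about.

I will run the plan as written, with the usual input lanes and empty-vector control. If the mutant recovers Gag as its parent does, I will record that nucleocapsid binding is retained in this construct.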